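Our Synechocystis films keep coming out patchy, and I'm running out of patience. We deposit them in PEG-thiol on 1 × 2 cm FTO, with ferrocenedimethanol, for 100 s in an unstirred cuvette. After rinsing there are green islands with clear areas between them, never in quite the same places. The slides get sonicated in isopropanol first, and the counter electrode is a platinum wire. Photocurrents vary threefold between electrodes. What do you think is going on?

My best bet is that the gel forms, then tears away during rinsing. Thiols don't anchor to FTO as they do to gold, and isopropanol alone can leave a surface that wets unevenly. Variable coverage could easily explain your photocurrents.

To check, look at a film before and after gently dipping it in buffer. A continuous layer that breaks up means poor adhesion. If it starts patchy, see whether water beads on a freshly cleaned slide, indicating residue, and check the deposition mix under a microscope for cell clumps.

Next time, sonicate for ten minutes each in detergent, water and isopropanol, then use UV-ozone for 15 minutes or plasma for two, just before depositing. Let the film sit for five minutes, rinse by dipping, and keep it wet. If it still lifts, treat cleaned slides with 1% (3-mercaptopropyl)trimethoxysilane in 95% ethanol for 30 minutes, rinse, and bake at 100 °C for 15 minutes. This provides anchoring thiols, but run a mediator voltammogram afterwards because excess silane insulates.

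If you find clumps, wash the cells twice to remove loose polysaccharide and add them to the PEG at the last moment. The platinum wire is an unlikely culprit, since poor geometry would give a repeatable gradient. Masking a fixed area with tape will also make photocurrents easier to compare.

If films stay patchy and you're using about 2 mM mediator or less, try 5 mM, since live cells may consume the oxidized mediator needed for crosslinking.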